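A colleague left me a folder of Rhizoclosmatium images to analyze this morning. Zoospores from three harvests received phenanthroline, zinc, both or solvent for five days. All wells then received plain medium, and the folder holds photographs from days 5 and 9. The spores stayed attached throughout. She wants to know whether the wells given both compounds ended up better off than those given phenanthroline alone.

I would worry if the photographs ended during exposure, when surviving but stalled spores can look as sparse as dead ones. These cultures all had four days in plain medium, though, so survivors have had their chance to grow. I can compare coverage as requested.

I'll subtract the phenanthroline-only area fraction from the combined-treatment fraction on each date, then test those differences with a beta mixed model accounting for harvest and repeated wells, correcting for multiple comparisons. A clear day 9 advantage answers her question with a yes.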